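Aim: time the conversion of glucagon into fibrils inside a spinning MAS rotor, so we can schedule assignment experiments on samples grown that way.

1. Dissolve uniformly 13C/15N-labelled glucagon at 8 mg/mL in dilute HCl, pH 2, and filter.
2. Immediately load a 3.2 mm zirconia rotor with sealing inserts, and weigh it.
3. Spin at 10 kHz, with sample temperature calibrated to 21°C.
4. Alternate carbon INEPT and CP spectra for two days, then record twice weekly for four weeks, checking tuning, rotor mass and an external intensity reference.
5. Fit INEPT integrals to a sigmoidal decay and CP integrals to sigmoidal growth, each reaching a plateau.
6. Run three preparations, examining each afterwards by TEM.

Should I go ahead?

My first question is whether there is enough peptide to see. A sealed 3.2 mm rotor holds roughly 30 µL, giving about 0.24 mg of glucagon, or 65 nmol. With uniform labelling, that should support integrated one-dimensional INEPT and CP spectra in tens of minutes to a few hours. The earliest fibrils may escape detection and multidimensional assignments will be slow, but the final CP signal will show how much time to book.

Spinning at 10 kHz with an internal radius of roughly 1.2 mm produces around half a million g at the wall. For a monomer under 4 kDa, I estimate only a few-fold concentration gradient at equilibrium, so sedimented monomer is unlikely to masquerade as fibril. Fibrils will pack against the wall quickly, which could change growth and fragmentation rates. That would matter for predicting behaviour in a still tube, but your assignment samples will grow under these same forces.

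Could conversion outrun the sampling? Acidic glucagon at about 2 mM can plausibly aggregate over hours to days, compared with perhaps an hour for loading and setup. The first two days cover fast conversion, while four weeks allows for a long lag or slow tail. A sharp transition between later measurements would leave the sigmoid poorly defined, but would still place completion within three or four days, which is enough for scheduling.

Losing even a few microlitres would concentrate the sample appreciably, but that means milligrams on the balance, and you are sealing and weighing the rotor. Frictional heating is covered by calibration, and probe drift by the tuning and reference checks. Separate INEPT and CP fits avoid assuming equal signal efficiencies, while TEM checks that the rigid material is fibrillar.

I would go ahead as planned. I am fairly confident that the risk of a misleading schedule is low for samples grown under these conditions.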